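A control can conceal an effect by producing that effect itself. Take PIR3.5, the supposedly inactive partner of the kinase inhibitor IPA-3. In certain leukaemia cells it kills more than the inhibitor does, and nobody knows why. Subtract its toll as background, and any killing due to kinase inhibition vanishes from your account.

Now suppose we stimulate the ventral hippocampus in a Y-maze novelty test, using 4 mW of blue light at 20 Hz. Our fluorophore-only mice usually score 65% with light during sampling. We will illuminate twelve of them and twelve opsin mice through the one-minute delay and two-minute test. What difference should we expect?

Here too, the controls receive something substantial. If it moves their score the way the treatment should, the gap narrows. Light without opsin is our inactive compound, and lost preference is our cell death. So expect little difference, even if this circuit matters for retrieval.

The timing is something you have to be told. Sample-phase light leaves preference intact, but light during the delay and test can bring opsin-free mice to chance, 50%, probably by distracting them. The evidence is limited, but plan on 50–55% instead of 65%. Pilot tethered, opsin-free groups with no light, sample-phase light and delay-plus-test light, and proceed only if that last group clearly beats chance.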